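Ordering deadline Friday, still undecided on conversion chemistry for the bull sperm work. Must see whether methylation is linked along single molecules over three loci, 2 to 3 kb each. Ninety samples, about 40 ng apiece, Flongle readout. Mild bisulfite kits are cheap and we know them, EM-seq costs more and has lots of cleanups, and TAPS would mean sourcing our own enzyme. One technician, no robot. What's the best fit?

I'd order EM-seq and follow it with locus-specific PCR. Even mild bisulfite leaves few intact 2 to 3 kb templates from 40 ng, so you risk measuring linkage in copies of a handful of molecules. It only wins if amplicons under about 1 kb would do. TAPS preserves length, but establishing the enzyme isn't worthwhile for ninety samples.

1. Buy the conversion module, since you don't need the library kit, and allow for repeats. One conversion per sample should supply all three PCRs.
2. Extract gently with DTT and proteinase K to release protamine-bound DNA, and skip fine shearing.
3. Pilot eight samples with unmethylated lambda and methylated pUC19. Snap-chill after denaturation, because reannealing blocks conversion.
4. Test two or three primer pairs per locus, designed against converted DNA and avoiding CpGs. Use a uracil-tolerant polymerase, starting around 30 to 35 cycles.
5. Process batches of 24 with a multichannel pipette and plate magnet, which keeps the cleanups manageable for one person.
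6. Pool each sample's amplicons under one barcode and aim for a few hundred reads per locus, budgeting two or three Flongles.

Include a mixture of methylated and unmethylated bovine DNA in the pilot to reveal amplification bias and PCR chimeras, which scramble linkage. If products are weak, try denaturing with more formamide and less heat (6.6 µL DNA plus 13.4 µL formamide, 80°C for 10 minutes), which may leave more templates intact. The benefit is uncertain for amplicons this size, so check on a split sample. If a locus still won't amplify, use overlapping shorter amplicons, accepting the loss of end-to-end linkage.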